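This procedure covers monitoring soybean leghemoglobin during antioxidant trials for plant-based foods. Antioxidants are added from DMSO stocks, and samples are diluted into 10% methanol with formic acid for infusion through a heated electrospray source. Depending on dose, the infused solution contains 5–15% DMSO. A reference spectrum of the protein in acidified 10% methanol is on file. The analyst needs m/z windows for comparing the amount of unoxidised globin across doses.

The DMSO content changes with dose and is absent from the reference. At these levels it can lower charge even in acid-unfolded globin, so fading high-charge peaks could mimic protein damage.

1. Bring every sample to 15% DMSO, so that dose no longer changes the solvent.
2. Multiply the reference average charge by 0.85–0.9 for a first estimate. Expect about two or three fewer charges, despite DMSO's low volatility.
3. Infuse untreated protein in that exact solvent at the final source settings, recording the whole envelope. This check is essential because results differ among laboratories and proteins.
4. Calculate Σ(zI)/ΣI, with I the intensity at charge z, to locate the envelope. Select the adjacent states with the highest sum, since the mean may miss the tallest peak.
5. Confirm that the tallest peak is included and that a one-charge shift either way does not improve the sum.
6. Set windows at M/z + 1.007, using the average globin mass without heme, because acid releases it.
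7. Flush and rerun DMSO-free protein, because DMSO lingers in tubing.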